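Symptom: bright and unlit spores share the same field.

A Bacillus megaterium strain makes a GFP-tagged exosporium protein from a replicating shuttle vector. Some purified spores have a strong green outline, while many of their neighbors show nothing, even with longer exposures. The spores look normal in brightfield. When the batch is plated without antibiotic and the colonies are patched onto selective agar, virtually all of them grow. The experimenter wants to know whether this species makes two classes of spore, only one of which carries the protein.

Move the fusion into the chromosome as a single copy and count again before proposing two classes of spore. Expression from a plasmid can by itself leave a substantial share dark, even when marker retention exceeds 99%.

The patch test cannot settle the question because it detects only the marker in viable spores. A green outline requires expression in the mother cell, maturation of the fluorophore, assembly at the surface and continued attachment. Uneven copy number or partitioning may be responsible for the dark spores, but the cause has not been established, and segregation arithmetic will not predict their number.

1. Integrate the fusion at a neutral site, such as the amylase gene, with its own promoter and ribosome binding site. Substituting these elements can change localization.

2. Sporulate the integrant, the plasmid strain and the untagged parent side by side. Expect the integrant to be fainter, and choose an exposure that separates it from the parent.

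3. Mark a few hundred spores per strain in brightfield, then score them against the parent imaged at the same settings. Calculate p = fluorescent spores / n, with n the total marked and standard error sqrt(p(1 − p)/n). Repeat with independent preparations.

4. Measure resistance in those same plasmid batches. Any excess of the dark fraction over the sensitive fraction is unexplained by marker loss.

5. Compare the strains. A well-behaved integrated fusion should label upward of about 90% of spores. If integration removes most of the dark class, that class reflected the plasmid system. If it persists, image sporulating cells to distinguish absent expression from failed assembly or later shedding before calling it natural variation.

Experience with this problem is limited to exosporium proteins of a single species and gives no dependable figure for the plasmid's dark fraction, so rely on your own counts.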